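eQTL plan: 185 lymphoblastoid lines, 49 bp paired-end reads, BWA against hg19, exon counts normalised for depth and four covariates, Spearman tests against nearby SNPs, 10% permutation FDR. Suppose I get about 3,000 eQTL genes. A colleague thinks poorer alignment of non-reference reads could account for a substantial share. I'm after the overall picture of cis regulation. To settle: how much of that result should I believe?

Believe the overall picture. Roughly 300 of the 3,000 genes are expected to be chance findings at this FDR, and alignment bias should add only a small share.

The colleague's mechanism is real, and permutation does not remove it, because lost reads track genotype. To create an eQTL, though, a variant must cost enough reads to shift a whole exon's count detectably across 185 lines. BWA normally tolerates two or three mismatches in 49 bases, so a read with one non-reference SNP usually aligns, and its mate helps place it. Only reads overlapping the variant are at risk. If a fifth of an exon's reads overlap it and a tenth of those are lost, the count falls by about 2% in non-reference homozygotes, well below ordinary variation between lines.

Large losses are concentrated at indels, dense variant clusters and genes with close paralogues, with HLA the obvious example. Such loci deserve individual checks before follow-up, but they are too few to change the broad conclusions about cis regulation.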